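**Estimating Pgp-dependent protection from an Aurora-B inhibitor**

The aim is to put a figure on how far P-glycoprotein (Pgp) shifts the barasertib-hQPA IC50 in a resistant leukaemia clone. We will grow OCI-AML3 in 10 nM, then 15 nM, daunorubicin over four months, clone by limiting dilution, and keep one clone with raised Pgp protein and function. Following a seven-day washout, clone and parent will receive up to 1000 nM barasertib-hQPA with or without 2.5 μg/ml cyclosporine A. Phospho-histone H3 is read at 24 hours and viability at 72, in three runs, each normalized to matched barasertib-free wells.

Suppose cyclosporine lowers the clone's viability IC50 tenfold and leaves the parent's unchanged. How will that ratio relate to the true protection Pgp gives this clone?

Let's start with what viability responds to. Barasertib-hQPA inhibits Aurora B inside the cell, division fails, and growth stalls. Pgp lowers the internal concentration reached at a given external dose, so blocking it should slide the curve left by the protection factor, provided the block is complete and cyclosporine does little else.

Could we get tenfold with no Pgp protection at all? Cyclosporine has other targets, but our matched wells remove its effect alone, and general sensitization should move the parent too. We would need something peculiar to the clone, most plausibly BCRP, which also exports this drug and is partly inhibited by cyclosporine. It would have to carry a substantial share of the efflux. With low-dose daunorubicin selection and demonstrably raised Pgp function, that is much less likely than Pgp doing the work.

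Could we be hiding some protection? Our cyclosporine is about 2 μM, and serum binds some of it. If true protection were twentyfold and about 5% of pump activity survived, we would measure tenfold. However, this dose usually reverses most efflux in modestly resistant cells like those we are selecting. We also have a check built in: if the blocked clone's IC50 lands near the parent's, little protection remains unexplained. A remaining gap could mean either incomplete block or resistance unrelated to Pgp. Phospho-histone H3 should show a similar shift, placing the effect at drug access to the kinase.

So we should read tenfold as a fair estimate of Pgp's protection in this clone, perhaps slightly low, provided both IC50s fall within the tested range. We would report it alongside the blocked-clone-to-parent ratio, and need a selective inhibitor such as zosuquidar only if a clear gap remains.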